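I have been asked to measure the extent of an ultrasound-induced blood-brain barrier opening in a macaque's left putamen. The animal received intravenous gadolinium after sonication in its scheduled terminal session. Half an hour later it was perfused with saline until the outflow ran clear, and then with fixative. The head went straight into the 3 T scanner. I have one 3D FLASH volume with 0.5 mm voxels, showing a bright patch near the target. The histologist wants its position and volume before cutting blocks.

The vessels were flushed before this image was taken, and that determines how I read the bright patch.

In a living animal, I would hesitate to outline an opening from a lone FLASH scan. Gadolinium would still be circulating, and bright vessels could pass for leakage. MPRAGE would bring its own trouble, since faint enhancement can disappear into its strong tissue contrast. There I would request T1-SPACE, a 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms, to darken flowing blood. Labs report mixed results with that choice, so I would check it in a pilot.

Here, the saline has removed the blood along with the gadolinium it carried, and nothing is flowing. FLASH already gives a fairly flat background, so I will use the scan I have.

1. I will check coverage and look for air bubbles or coil shading near the target.
2. I will align the volume to a macaque template and locate the putamen on both sides.
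3. I will mirror the target region into the unsonicated hemisphere and record the mean and standard deviation there.
4. I will select voxels above a stated threshold, starting at that mean plus three standard deviations.
5. I will review the selection in three planes, following the whole beam path for detached patches and excluding the ventricles and choroid plexus.
6. I will multiply the native voxel count by 0.125 cubic millimeters, then repeat with slightly higher and lower thresholds to see how stable the volume is.
7. I will give the histologist the outline, its center coordinates and its distances from visible landmarks.

My report will include the injection, perfusion and scan times, because gadolinium continues to diffuse through tissue. The job needs no further acquisition.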